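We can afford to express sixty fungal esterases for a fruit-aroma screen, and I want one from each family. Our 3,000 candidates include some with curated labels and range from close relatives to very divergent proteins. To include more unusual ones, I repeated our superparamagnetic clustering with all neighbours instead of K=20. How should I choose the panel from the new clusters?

Rebuild the families before choosing. A large-K rerun can make most of its extra mistakes among previously clustered enzymes while placing newcomers well, so your panel could miss families.

Cluster at K=2, 6, 20, 64 and all neighbours successively. After each round, freeze clusters that melt without splitting further, carrying forward only their most central members plus unassigned sequences. Stop when additions become inaccurate, then pick central members for expression.

Evidence on the errors' source is limited, so check labels separately for enzymes your rerun retained, gained and lost.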